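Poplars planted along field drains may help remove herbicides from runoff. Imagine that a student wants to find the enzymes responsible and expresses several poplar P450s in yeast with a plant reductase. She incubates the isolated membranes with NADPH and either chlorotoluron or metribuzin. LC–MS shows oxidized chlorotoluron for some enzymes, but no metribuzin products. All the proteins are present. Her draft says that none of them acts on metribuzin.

She needs another experiment before writing that sentence. Chlorotoluron turnover shows that some preparations work on chlorotoluron, and expression shows that protein was made. Neither establishes that her assay can reveal metribuzin oxidation.

Microsomes can miss reactions that intact yeast carries out, as happens with some wheat P450s on pinoxaden and clodinafop. Whether her enzymes behave that way is unknown, so she should check.

She should give induced cultures metribuzin for 24 hours, with empty-vector yeast treated identically, and then compare the supernatants by LC–MS. Even a small product peak counts if it exceeds that control and is confirmed by accurate mass and fragmentation. It shows turnover, although it gives no specific activity. She should also run a known metribuzin oxidizer in each format. If none is available and everything stays blank, she can say only that activity was undetected in two unvalidated assays.

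Could she simply use cultures for everything next time? No, because they have their own blind spots. If nicosulfuron turns up in those drains, she should begin with microsomes and NADPH.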